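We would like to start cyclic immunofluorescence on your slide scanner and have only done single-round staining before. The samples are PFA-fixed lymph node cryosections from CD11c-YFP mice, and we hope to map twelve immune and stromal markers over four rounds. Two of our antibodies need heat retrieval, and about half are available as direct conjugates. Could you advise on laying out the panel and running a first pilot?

I'd use DAPI plus three markers per round, with chemical bleaching between rounds. The published IBEX protocol is a good starting point, using fresh 1 mg/mL lithium borohydride for 15 minutes (prepare it in a hood, as it releases hydrogen).

- Image YFP first, and reserve green for it in every round unless your pilot shows it's gone. It can survive both borohydride and heat retrieval, making CD11c cells look positive for any 488 marker, though this varies between labs.
- Put weak markers and unconjugated antibodies from different hosts in round one.
- Use direct conjugates in rounds two and three. Bleaching leaves antibodies bound, so conjugate any remaining primaries whose hosts clash.
- Retrieve before the last round, then stain the two markers needing it.

Alexa 488 and 647 bleach well, 555 is less reliable, and 594 resists. Check these against the scanner's filters. If YFP blocks green, you'll need a 750 channel or six rounds.

Pilot two rounds plus retrieval on three or four spare sections. Use chrome alum gelatin coated slides, since tissue loss is the usual failure, mount in non-hardening medium, and let coverslips float off in PBS. Rescan after bleaching at unchanged exposures to check carryover, and register on DAPI.

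Take unstained YFP and wild-type sections through the same treatments, and reuse green only if they match at your staining exposure. Compare each marker with a single-round stain on a neighbouring section. If every epitope tolerates heat, retrieving at the start is simpler. If that does quench YFP, it frees green, though recovering YFP with anti-GFP takes a slot.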